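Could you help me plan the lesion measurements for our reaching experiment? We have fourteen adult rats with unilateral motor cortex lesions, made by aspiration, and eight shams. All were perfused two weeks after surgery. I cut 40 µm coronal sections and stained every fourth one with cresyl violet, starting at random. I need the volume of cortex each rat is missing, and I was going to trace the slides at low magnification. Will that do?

Yes, your slides will do.

Cresyl violet causes trouble when an excitotoxin such as NMDA kills neurons but leaves tissue standing. Glia then blur the border, and low-power tracing can find only half the damage, or less after long survival, so NeuN is preferable. Those lesions can also be screened at 7 T by their one-hour T2 brightness, which vehicle barely produces and which exaggerates size about fivefold. Findings on this vary between labs and need checking locally.

Your lesions were made by aspiration. The tissue you want to measure is physically gone, and its edge is visible with any routine stain. Proceed as usual.

1. Code the slides so that the tracer does not know the reaching scores.
2. Choose front and rear atlas landmarks that enclose every lesion, and use that span in all rats.
3. Photograph the sections at low magnification with a calibrated scale.
4. Outline the remaining cortex in each hemisphere, using consistent anatomical boundaries. This avoids guessing where the surface lay above a cavity whose walls may have shifted.
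5. Inspect doubtful edges at higher power to distinguish processing tears from the surgical margin, and note any white matter damage.
6. Multiply each hemisphere's summed area by 0.16 mm, the distance between your sampled sections.
7. Calculate the Gundersen-Jensen coefficient of error, and stain intervening sections if it exceeds 7%.
8. Subtract the operated side's volume from the intact side's to estimate the missing cortex.
9. Repeat this for the shams to establish normal asymmetry, and compare spared volume between groups.
10. Have a colleague retrace a few brains to check agreement.

Report each loss in cubic millimetres and as a percentage of the intact side, with drawings of the smallest and largest lesions.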